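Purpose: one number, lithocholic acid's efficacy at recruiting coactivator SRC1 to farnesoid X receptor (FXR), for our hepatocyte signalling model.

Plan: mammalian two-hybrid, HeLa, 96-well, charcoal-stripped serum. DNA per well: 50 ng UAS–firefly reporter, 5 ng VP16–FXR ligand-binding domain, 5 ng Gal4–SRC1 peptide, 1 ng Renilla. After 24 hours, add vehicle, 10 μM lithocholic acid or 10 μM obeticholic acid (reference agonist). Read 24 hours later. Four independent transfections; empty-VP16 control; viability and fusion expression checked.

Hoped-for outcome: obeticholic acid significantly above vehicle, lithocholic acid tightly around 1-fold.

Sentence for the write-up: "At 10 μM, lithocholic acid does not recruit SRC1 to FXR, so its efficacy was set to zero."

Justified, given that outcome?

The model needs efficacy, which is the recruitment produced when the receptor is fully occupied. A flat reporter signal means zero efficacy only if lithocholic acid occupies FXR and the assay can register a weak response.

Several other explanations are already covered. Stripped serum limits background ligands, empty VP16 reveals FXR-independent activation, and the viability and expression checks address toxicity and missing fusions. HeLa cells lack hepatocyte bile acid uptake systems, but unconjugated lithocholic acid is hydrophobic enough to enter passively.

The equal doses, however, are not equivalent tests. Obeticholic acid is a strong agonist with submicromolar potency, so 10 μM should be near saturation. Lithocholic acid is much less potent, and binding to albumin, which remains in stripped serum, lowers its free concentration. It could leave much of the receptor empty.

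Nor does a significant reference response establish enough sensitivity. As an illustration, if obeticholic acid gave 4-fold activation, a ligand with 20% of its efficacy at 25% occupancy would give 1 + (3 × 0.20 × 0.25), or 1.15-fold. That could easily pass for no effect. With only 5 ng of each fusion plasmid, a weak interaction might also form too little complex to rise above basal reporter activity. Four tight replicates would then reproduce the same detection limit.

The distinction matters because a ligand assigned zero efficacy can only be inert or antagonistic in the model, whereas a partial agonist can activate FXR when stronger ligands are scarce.

Too little complex could also mean that a component is in short supply. FXR normally signals as a dimer with RXR, and this design overexpresses only the FXR half. Although Gal4 takes over DNA binding, it cannot replace any support RXR gives to the active conformation of the ligand-binding domain. A weak agonist might depend on that support more than a strong one, in which case adding more of either fusion would leave the shortage untouched.

Endogenous RXR could in principle suffice, and no calculation from these details would show otherwise. Experimental evidence, so far sparse, is what indicates that HeLa cells can need extra: lithocholic acid tends to appear inactive without it and to recruit SRC1 with it, while obeticholic acid gives some signal either way. The reference agonist therefore cannot validate this negative.

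Zero should not be assigned on that outcome. Add roughly 5 ng per well of RXRα plasmid, fused to neither Gal4 nor VP16, and test all three treatments beside the original mix at equal total DNA. Calculate induction against the matching vehicle, and check that it disappears when empty VP16 replaces FXR with RXR still present. Base the model on the supplemented response, which is likely to be above zero.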